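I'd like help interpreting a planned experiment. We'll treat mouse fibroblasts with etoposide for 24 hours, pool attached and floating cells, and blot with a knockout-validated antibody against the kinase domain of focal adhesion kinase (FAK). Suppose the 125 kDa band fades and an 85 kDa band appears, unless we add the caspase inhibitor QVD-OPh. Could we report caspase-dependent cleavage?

Opposing bands can deceive when a separately made protein shares a fragment's size and epitope. DNA damage induces just such a protein, the 40 kDa FAK-related non-kinase (FRNK), while FAK can fall independently. On C-terminal blots, that imitates proteolysis.

FRNK begins at methionine 693, though, beyond the kinase domain. Your antibody cannot see it, and it is much too small to account for your band. FAK is an established caspase substrate, and a large kinase-containing piece is an expected product.

So yes, that outcome would support the ordinary reading. Run vehicle, etoposide and etoposide-plus-inhibitor samples together, repeat with independent cultures, and quantify both bands against total protein. Report caspase-dependent cleavage of FAK yielding an approximately 85 kDa fragment.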